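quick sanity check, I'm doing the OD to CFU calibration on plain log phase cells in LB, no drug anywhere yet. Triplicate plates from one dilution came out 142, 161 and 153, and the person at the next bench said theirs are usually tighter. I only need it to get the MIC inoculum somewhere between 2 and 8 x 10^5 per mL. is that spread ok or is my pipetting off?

That spread is fine, and it gives you no reason to doubt your pipetting. Your mean is 152 colonies with a standard deviation of 9.5, or about 6%. Random sampling alone gives an expected standard deviation of roughly the square root of the count, here about 12 colonies or 8%, so even perfect pipetting would often give a wider spread than yours. Your neighbour may simply be counting more colonies per plate. With a fourfold target window, you have plenty of precision.

To get from here to the inoculum:

1. Calculate CFU per mL as 152 divided by the volume plated in mL, multiplied by the dilution factor. For example, 0.1 mL of a 10^-5 dilution would mean 1.5 x 10^8 per mL in the culture.
2. Divide that by the culture's blanked OD to get your conversion factor. It applies to that strain, growth phase and instrument, so don't swap between cuvette and plate reader values.
3. Aim for 5 x 10^5 per mL in the final well. If you add 50 µL of cells to 50 µL of drug, prepare the suspension at 1 x 10^6 per mL, and use it within about 15 minutes so that growth doesn't shift the count.
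4. On the first MIC run, take 10 µL from the growth control straight after inoculation, mix it into 10 mL of saline and plate 100 µL. You should see about 50 colonies, and anything from 20 to 80 is within your window.

That last count also checks the dilution series and day-to-day variation, which triplicates from one tube can't show.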